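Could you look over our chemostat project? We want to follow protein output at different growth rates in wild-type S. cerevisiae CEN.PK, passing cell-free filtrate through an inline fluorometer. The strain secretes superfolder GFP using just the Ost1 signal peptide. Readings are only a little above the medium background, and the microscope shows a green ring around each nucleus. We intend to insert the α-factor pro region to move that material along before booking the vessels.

Keep your present leader for now, because the insertion will probably weaken your signal. The ring is ER, and cells with a visible ER pool can outsecrete cells without one. A pro region would drain it faster, but in your yeast more GFP would then be lost to the vacuole via Vps10. Pichia, where that design performs well, has negligible vacuolar GFP. Nor do you need the region's main benefit, rescue of posttranslational ER entry, because Ost1 delivers GFP during translation.

My plan is as follows.

1. Stain with FM 4-64 and look for GFP within vacuoles.
2. If it is there and the project permits, remove Vps10 domain 1. Output could roughly double. Confirm that the cells retain carboxypeptidase Y.
3. Since findings vary from group to group, test single-copy direct, hybrid and full α-factor versions under your chemostat conditions. Blot filtrate and biomass, checking size as well as quantity, as the fluorometer cannot see faulty cleavage.
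4. Redo that comparison whenever you change the protein, even just its colour.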